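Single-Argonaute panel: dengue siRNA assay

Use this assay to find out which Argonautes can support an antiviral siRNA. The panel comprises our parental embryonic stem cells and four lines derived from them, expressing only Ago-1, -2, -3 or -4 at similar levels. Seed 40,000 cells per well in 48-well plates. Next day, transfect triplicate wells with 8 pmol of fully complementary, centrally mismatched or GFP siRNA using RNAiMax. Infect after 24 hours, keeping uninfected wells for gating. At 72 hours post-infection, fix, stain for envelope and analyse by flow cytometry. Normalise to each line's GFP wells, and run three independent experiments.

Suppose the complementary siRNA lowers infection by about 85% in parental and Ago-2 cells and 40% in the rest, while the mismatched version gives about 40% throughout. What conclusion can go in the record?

Of the four Argonautes, only Ago-2 efficiently cleaves a target paired with a standard siRNA. Central mismatches largely prevent cleavage while preserving the binding through which all four can repress translation and promote decay. The expected pattern is therefore a shared, moderate effect, with extra suppression only where Ago-2 and full complementarity coincide.

Unequal transfection could also make one line appear more capable than another. To explain 85% against 40%, however, delivery would have to be substantially better in the parental and Ago-2 cells, which should also strengthen the mismatched siRNA. That duplex gives 40% everywhere. A saturated response could conceal some variation in uptake, but delivery would then hardly be limiting. Moreover, within the Ago-2 line, two nearly identical duplexes leave 15% and 60% of control infection, a fourfold difference that variation between lines cannot produce.

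The shared 40% might instead be a nonspecific response to transfected RNA. The GFP wells receive the same lipid and RNA dose, however, and embryonic stem cells have weak interferon responses. Both viral duplexes would need an equal, sizeable side effect that the control lacks, which is less likely than ordinary Argonaute-mediated repression. An Argonaute-free line would be needed only to demonstrate that dependence formally.

The record can state that each of the four Argonautes supports partial antiviral activity of this siRNA, about a 40% reduction in infected cells, consistent with microRNA-like repression without cleavage. Ago-2 is the only one sufficient for the parental level of about 85%, and this advantage requires central pairing, which points to slicing of viral RNA. The conclusion applies to the target site, dose and time point tested.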